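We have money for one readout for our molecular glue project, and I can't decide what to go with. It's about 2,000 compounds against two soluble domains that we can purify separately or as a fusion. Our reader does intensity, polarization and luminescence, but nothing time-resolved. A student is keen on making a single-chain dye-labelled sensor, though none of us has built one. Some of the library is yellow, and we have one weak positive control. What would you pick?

I'd pick split luciferase, such as NanoBiT, with the two domains purified separately. It suits your reader, usually gives a good window for weak interactions, and avoids interference from fluorescent compounds. The single-chain dye sensor could take months of trying layouts, and with only a weak control you would struggle to tell a poor design from a poor stimulus.

I'd set it up like this:

- Fuse LgBiT to one domain and the low-affinity SmBiT to the other, with flexible linkers of 10 to 15 residues. Try both ends and both assignments, and keep the pair with the best response to your control.
- Cross-titrate the proteins from about 1 to 100 nM, staying well below saturation so that a glue has room to increase binding.
- Use white 384-well plates and about 20 µL per well, with 0.01% Tween 20 and 0.1 mg/mL BSA. Screen at 10 to 20 µM with DMSO constant at 1% or less, incubate for an hour, and read at a fixed time after adding substrate.
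- Run a control plate first, aiming for a Z′ of about 0.5 or better. Duplicates of the whole library take only about 14 plates, so price the substrate for that plus development.
- Retest hits in dose response and against a preformed luciferase control to catch effects on the enzyme itself.

Yellow compounds absorb some of the blue emission, but the loss is usually modest at these concentrations, and it tends to hide hits rather than create them. Running the strongly coloured ones against the luciferase control will show which need a second look.

Fluorescence polarization is the better choice if one partner is small, ideally under about 10 kDa, and the other is much larger and plentiful. It is also my fallback if no luciferase pair responds. Use a red dye to avoid the yellow compounds.

The student's sensor would make a good follow-up once the screen has given you a stronger glue to build it with. Start with one N-terminal dye followed by the more tryptophan-rich domain, so that nearby tryptophans quench it until binding relieves some of that quenching. A second dye in the linker can shrink the response by adding quenching that binding doesn't release. Expect modest brightening, and check the reverse order too, since your pair may differ.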